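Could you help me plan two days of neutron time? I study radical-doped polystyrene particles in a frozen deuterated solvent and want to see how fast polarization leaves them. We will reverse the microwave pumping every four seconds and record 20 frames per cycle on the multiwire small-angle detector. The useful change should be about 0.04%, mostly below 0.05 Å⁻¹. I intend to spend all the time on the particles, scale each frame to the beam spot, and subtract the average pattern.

Please give about half your time to the doped solvent without particles, and drop the beam-spot scaling.

Your detector may have a ripple of its own, synchronized with the frames and shifted in phase from row to row. It can be around 0.07% per pixel, although that figure comes from a single instrument. A beam spot then appears to change in transmission, and its ripple runs along the wires into exactly your Q range. Subtracting the average pattern cannot remove something that varies within every cycle.

First, adjust the beamstop to minimize leakage. Then run particles and solvent with identical pumping, trigger, frames and geometry, without moving the beamstop. Scale the runs by their total incident exposure. Subtract each run's own cycle mean, then subtract the solvent remainder from the particle remainder at every Q and frame. Fit your rate to that difference.

The correction needs a stable detector, so compare early and late solvent runs. If they show negligible modulation beside your 0.04%, you can leave the blank unsubtracted.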